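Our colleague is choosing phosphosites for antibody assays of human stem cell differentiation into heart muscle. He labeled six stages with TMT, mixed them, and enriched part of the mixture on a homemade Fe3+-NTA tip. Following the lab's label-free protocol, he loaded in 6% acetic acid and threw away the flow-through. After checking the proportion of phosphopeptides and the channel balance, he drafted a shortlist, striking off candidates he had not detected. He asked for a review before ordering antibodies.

The shortlist is premature, because the missing candidates may have been in the liquid he discarded. Phosphopeptides bearing TMT are retained less well than his label-free experience suggests, and even 6% acetic acid can be too harsh during binding. His checks could not catch this. The phosphopeptide proportion measures purity, while channel balance stays intact when every stage loses the same fraction.

He should repeat the enrichment from the remaining mixture, above all with gentler loading.

1. Prepare 0.5% acetic acid from 250 µL of glacial acid and water to a final 50 mL. It should read close to pH 3.0 and contain no acetonitrile.
2. Take two equal desalted aliquots. Dissolve one in this solution and one in the original buffer, and apply each to a charged tip equilibrated to match.
3. Rinse with 1% trifluoroacetic acid in 80% acetonitrile and then with 0.5% acetic acid. Retain everything that comes through during loading and rinsing.
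4. Recover the bound peptides in 200 mM ammonium dihydrogen phosphate, and desalt.
5. Compare the aliquots by phosphopeptide number, specificity and the precursor areas of peptides found in both.
6. Dry and desalt the retained liquids, and enrich them again using the gentle buffer. With E as the original eluate's peak area and F as the repeat's, recovery is approximately E/(E+F). Peptides missed twice inflate this figure, so an absolute value requires labeled standards spiked before and after enrichment.
7. If recovery still trails that of unlabeled peptides, scale the customary input by the ratio of unlabeled to labeled recovery.

The evidence supports an improvement but cannot predict its size, which his paired aliquots will show. TiO2 offers no shortcut, since labeled phosphopeptides escape it too and this recipe does not carry over. He should rebuild the shortlist from the new data and treat any candidate still undetected as unresolved.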